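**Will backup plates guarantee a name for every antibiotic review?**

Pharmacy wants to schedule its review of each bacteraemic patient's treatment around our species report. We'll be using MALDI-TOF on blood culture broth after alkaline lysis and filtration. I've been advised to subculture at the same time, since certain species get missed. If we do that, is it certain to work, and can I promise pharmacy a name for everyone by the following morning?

**Best answer:** No. Colonies resolve most failures, but take another 18–48 hours, sometimes longer for *Cutibacterium acnes*. Direct Brij 97/CAPS filtration of BacT/ALERT broth names most species while missing *C. acnes* and often, in seeded bottles, *Neisseria meningitidis*. Both identify from colonies.

Labs get differing results, so test both species both ways in a few seeded bottles containing blood, and use colonies for whichever fails directly. Plate all positives untreated, anaerobically too, using a biosafety cabinet for suspected meningococci. Have pharmacy review unresolved cases promptly using the Gram stain, then again when colonies are identified.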